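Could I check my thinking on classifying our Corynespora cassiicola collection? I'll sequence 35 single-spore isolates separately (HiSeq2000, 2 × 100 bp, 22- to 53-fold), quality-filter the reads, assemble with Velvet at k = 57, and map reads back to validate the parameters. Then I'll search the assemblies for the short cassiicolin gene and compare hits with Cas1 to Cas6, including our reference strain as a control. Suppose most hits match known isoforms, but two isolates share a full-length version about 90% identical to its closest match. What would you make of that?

The gene is only a few hundred bases long, so 90% identity means roughly 20 to 30 nucleotide differences if you are comparing the whole gene. That is a lot of change, and my first thought is whether Velvet could have manufactured it from short reads.

What would that take? Sequencing errors are mostly scattered, and at 22- to 53-fold coverage the correct base should comfortably outvote them. Using k = 57 cuts the effective k-mer coverage to roughly 10- to 23-fold, but a thin patch would tend to break the contig, and your hits are full length. Two related copies in one genome could be stitched into a chimera, but that would look like blocks of the parent sequences. Known isoforms would be recognisable in it, and the join would need a long identical stretch between the copies. Single-spore isolation also makes a mixture of strains unlikely.

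Then there is the fact that you would have the same sequence in two separately sequenced and assembled isolates, while the same pipeline recovers known isoforms elsewhere in the collection. Errors are very unlikely to reproduce dozens of identical changes. Your read mapping already covers this locus too, and individual reads and pairs span much of such a small gene, so a false join would be conspicuous. Misassembly isn't a credible explanation here.

For classification, I would splice out the introns, translate the sequence and align it with Cas1 to Cas6, noting the signal peptide, conserved cysteines and changes in the mature peptide. A gene tree will show where it sits.

I would take it as a real, new cassiicolin gene variant. If it encodes an intact, distinct protein, as seems likely, propose it as Cas7 and give those two isolates their own toxin class on the basis of sequence.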